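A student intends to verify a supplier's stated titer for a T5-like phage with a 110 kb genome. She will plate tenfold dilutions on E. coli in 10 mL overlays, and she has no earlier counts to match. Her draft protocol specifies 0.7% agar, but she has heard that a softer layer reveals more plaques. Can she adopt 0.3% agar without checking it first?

Question 1: Can she switch straight away?

Yes. For this kind of phage, host and layer, 0.3% agar is the recipe to use. Her draft overlay would give a titer two- to fourfold lower, with plaques only a quarter to a third as wide, and could make a sound stock look weak.

Question 2: Why does the concentration matter?

A concentrated gel slows phage diffusion through the lawn, so plaques grow less. The missing counts are harder to explain: some infections may fail, or some plaques may stay too tiny to notice.

Question 3: Would dilute agarose be better still, and what should she pour?

No. At 0.2-0.3%, agarose gives about a third fewer plaques than agar, and they are half as wide or smaller, most likely owing to its stronger gel. She should mix 100 μL of phage dilution and 200 μL of host into 10 mL of LB with 0.3% agar at 47 °C. She should pour this over 1.5% agar, allow 30 minutes at 20 °C, and count after overnight incubation at 37 °C.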